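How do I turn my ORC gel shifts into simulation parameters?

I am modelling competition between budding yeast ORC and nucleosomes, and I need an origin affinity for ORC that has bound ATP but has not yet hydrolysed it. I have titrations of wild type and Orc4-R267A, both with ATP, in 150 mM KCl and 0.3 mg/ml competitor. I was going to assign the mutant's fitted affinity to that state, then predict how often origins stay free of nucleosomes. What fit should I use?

Collect one more titration, using wild-type ORC with ATPγS, and take your parameter from that. R267A is a poor stand-in for normal ATP-bound ORC in your buffer. It can look healthy by low-salt footprinting, but in stringent gel shifts it binds much like wild type without nucleotide, around sevenfold below the ATP-stimulated signal. Your simulation would hand too many origins to nucleosomes and make hydrolysis seem necessary to keep them open.

For each lane, calculate f = shifted/(shifted + free) using the single-ORC band. With ORC in excess over probe, fit f = fmax × [ORC]/(K + [ORC]). This K is an apparent dissociation constant specific to your salt and competitor. Expect similar wild-type binding with ATP and ATPγS.

The mutant's defect has been characterised at just one origin, so check yours by running both proteins with ATP, ATPγS and no nucleotide, pretreating the last condition with apyrase. Confirm that little ATPγS is hydrolysed during incubation. If the simulation also needs residence times, measure dissociation directly, because similar occupancy can conceal different kinetics.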